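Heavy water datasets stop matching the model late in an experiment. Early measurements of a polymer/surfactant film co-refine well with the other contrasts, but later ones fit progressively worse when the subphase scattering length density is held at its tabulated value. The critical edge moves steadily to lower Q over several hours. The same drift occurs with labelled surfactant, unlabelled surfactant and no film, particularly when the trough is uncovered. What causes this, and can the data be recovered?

Your D2O is exchanging with atmospheric moisture. The added hydrogen lowers the subphase scattering length density (SLD), moving the critical edge to lower Q. The data should be recoverable:

1. Obtain each run's SLD from its edge, using SLD = Qc²/(16π), or fit it with resolution included. Pure D2O gives 6.36 × 10⁻⁶ Å⁻², and each 1% of H2O removes about 0.07 × 10⁻⁶ Å⁻².
2. Split long runs into time slices, interpolating the SLD wherever the edge is out of range.
3. Co-refine with shared structural parameters and separate subphase SLDs, including for the water inside the film. Any remaining trend could be film ageing.

Next time, keep the trough covered and bottles capped, and use fresh D2O for each film. Any humidifying reservoirs should contain D2O too.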